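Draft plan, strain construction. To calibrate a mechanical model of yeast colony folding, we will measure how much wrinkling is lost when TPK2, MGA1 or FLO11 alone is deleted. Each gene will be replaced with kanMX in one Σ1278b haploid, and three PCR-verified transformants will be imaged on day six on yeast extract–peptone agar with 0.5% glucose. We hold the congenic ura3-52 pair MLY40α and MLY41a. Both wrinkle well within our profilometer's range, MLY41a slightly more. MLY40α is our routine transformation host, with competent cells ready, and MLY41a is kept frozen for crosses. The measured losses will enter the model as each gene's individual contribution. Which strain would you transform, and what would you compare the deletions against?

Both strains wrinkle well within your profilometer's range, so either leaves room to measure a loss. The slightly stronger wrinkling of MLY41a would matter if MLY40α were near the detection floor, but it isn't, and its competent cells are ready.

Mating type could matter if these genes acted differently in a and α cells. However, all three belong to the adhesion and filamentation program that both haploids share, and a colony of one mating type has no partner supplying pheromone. Why, then, does one of a congenic pair wrinkle less? Mating type may contribute a little, but laboratory stocks also accumulate mutations. A parental control cancels such a mutation only if its effect simply adds to that of the deletion. Nutrient-signaling pathways overlap, so a nearly silent defect could become important once a second gene is gone.

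No argument from the stated facts can tell us whether such a defect is present. Experiments on this lineage, though limited, indicate that MLY40α has a nonsense allele of RIM15 that MLY41a lacks. With RIM15 working, removing TPK2 or MGA1 tends to change colony structure only slightly. With it truncated, the same deletions remove much of the wrinkling. Independent transformants would agree with each other and still overstate what either gene does alone.

I would transform MLY41a and measure every deletion against that same untransformed parent, grown alongside it. The one check worth adding is to sequence RIM15 around codon 406 in both stocks, which will show whether your tubes carry the expected alleles. I'm confident that this is the better host for estimating single-gene effects, despite the delay of preparing new cells.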